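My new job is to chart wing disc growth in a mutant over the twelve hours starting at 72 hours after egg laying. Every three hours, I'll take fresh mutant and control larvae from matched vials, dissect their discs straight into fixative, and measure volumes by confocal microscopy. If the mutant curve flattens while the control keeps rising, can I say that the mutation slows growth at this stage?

An early plateau in young, dissected tissue makes me think of a culture artefact. Living explants can slow when the body is no longer there to clear an inhibitor. In wing discs of this age the inhibitor is probably adenosine, which is why long cultures are given adenosine deaminase before anyone blames insulin or an inherent limit.

That explanation requires time spent alive in medium, however, and my discs get none. Every hour on my graph passes inside a larva, and fixation ends growth at dissection.

I'll therefore dissect and fix as usual, with no added enzyme. I'll measure whole volumes from several larvae per time point and compare the slopes of log volume against time. A reliably flatter mutant curve would mean that its discs grow more slowly in the animal.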